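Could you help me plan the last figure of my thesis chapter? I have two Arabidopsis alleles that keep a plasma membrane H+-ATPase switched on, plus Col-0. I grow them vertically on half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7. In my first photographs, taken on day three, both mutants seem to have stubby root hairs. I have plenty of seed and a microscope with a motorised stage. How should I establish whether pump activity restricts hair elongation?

The most useful change is to grow all three genotypes at two buffer strengths. Your MES is about 2.5 mM, too little to stop activated roots from acidifying the agar, and low external pH shortens even wild-type hairs. Stronger buffer can reverse the ranking, so more measurements on your current plates could simply reinforce a wrong conclusion.

1. For a litre of 10 mM MES medium, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (or 2.13 g monohydrate), counting any MES in the salts. Adjust to pH 5.7 with KOH, make up to volume, add 8 g agar and autoclave.
2. Pour your usual plates too. Consider matching potassium, since stronger buffer takes more KOH and activated lines are sensitive to high potassium.
3. Sow every genotype on both media together. Add Col-0 on a series from pH 5.7 to 5.0 to see what acidity alone does.
4. Photograph everything on day three. Measure several hundred hairs per group, with seedlings or plates as replicates.
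5. Use your stage to follow about ten hairs per genotype until they stop, allowing eight to ten hours. A stubby hair may have grown quickly and finished early.
6. Calculate mutant minus Col-0 on each medium and test the genotype-by-buffer interaction. A deficit that closes or reverses at 10 mM implicates medium acidification.
7. Confirm acid release by moving spare seedlings to 0.006% bromocresol purple plates at pH 6.5, which turn yellow near 5.2. If roots still acidify your stronger medium, try more MES and check that Col-0 stays healthy.

The reversal is known from only a few alleles, without exact age matching, and 10 mM is not an established optimum. Also, longer hairs would not prove wall loosening, because acidity might affect length through nutrient uptake.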